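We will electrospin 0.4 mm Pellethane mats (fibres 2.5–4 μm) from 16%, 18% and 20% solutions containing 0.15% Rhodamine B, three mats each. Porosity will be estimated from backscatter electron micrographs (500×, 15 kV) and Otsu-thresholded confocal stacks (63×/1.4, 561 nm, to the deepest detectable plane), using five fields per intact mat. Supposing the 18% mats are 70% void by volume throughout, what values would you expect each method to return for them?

Let's imagine that all five fields agree, the three mats agree, and the porosity is still wrong. We would look for something every field shares, namely which depths we see and how we turn brightness into solid or void. Seeing only the outer layers would matter if the skin differed from the core, but we have stipulated 70% throughout, so that alone costs us nothing.

In the electron micrograph, though, we look through the gaps and see fibres several layers down, all flattened into one picture. If each layer one fibre thick leaves roughly 70% of the area open, two layers leave 49% and three leave 34%. Deeper fibres are dimmer, but counting just one extra layer already costs about twenty points, so this error is both large and very likely.

Confocal sectioning avoids that projection, but now we send light through polyurethane fibres that scatter and refract it, especially in a dry or aqueous mount. The signal will probably fade within a few tens of micrometres. If we continue to the deepest detectable plane, we include planes whose fibres are faintly visible but fall below a whole-stack Otsu threshold, and we count them as void. Losing a third of the fibre volume turns 70% into 80%. Axial blur thickens the bright upper fibres and offsets some of this, but over the full stack we should expect fading to win.

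So we would expect the methods to straddle the truth, with rough values of 30–50% from backscatter and 75–90% from confocal. The confocal figure is less certain, because index matching or slice-by-slice thresholding would lower it. We should plot void fraction against depth, keep only the plateau below the surface, and take bulk porosity from mat mass, area, uncompressed thickness and polymer density.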